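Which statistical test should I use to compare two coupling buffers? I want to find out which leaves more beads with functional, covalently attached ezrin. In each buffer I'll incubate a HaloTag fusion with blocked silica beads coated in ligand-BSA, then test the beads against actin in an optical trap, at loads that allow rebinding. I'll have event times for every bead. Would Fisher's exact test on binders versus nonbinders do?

Fisher's test suits two bead counts, but first settle what goes in the table. Blocked beads exposed to an ezrin fusion can give one binding event with no ligand to couple to. How commonly isn't known, as the evidence is anecdotal. If that background differs between your buffers, you could pick a winner that anchors no more protein.

For each buffer, add a matched preparation whose BSA lacks the ligand. It must receive the whole fusion, with identical blocking and washing, because leaving out the ezrin portion hides any adsorbed activity. Examine roughly 50 to 100 beads in all four groups, and keep probing after an initial event for around ten ordinary rebinding intervals.

Look at the controls before calculating anything. If they rebind, fix your washes or block, since an event threshold won't rescue the comparison. If they're silent and one-off binders are scarce, use your original table and state a background ceiling. If they fire once while coupled beads keep going, tabulate beads with two or more events against the rest. That cutoff is sensible but unproven, so run the test both ways, and choose a buffer only if its advantage holds in both.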